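In Arabidopsis hypocotyl assays comparing 21 °C with 27 °C, the warm response depends on light intensity, growth schedule and day length together. In continuous light or long days, choosing bright white light to keep controls short can nearly erase it. Intensities below are in μmol m⁻² s⁻¹, and expectations are for Columbia seedlings.

In continuous white light, seedlings warmed from germination for four days grow about 150% longer than cool controls at an intensity of 10. Expect half that response at 40, and only about 20% at 100. Yet seedlings first grown cool for four days respond very strongly at 100, reaching nearly four times control length. In bright long days, seedlings warmed from germination respond only marginally. In 8-hour days they respond strongly: expect about 200% after seven days at 150, against 22 °C controls.

The blue-light receptor CRY1 accounts for much of the weak response of young seedlings in continuous light, and removing it restores a large response at 40 and 100. But its apparent role reverses at 10, and at 100 after cool pre-growth, where *cry1* mutants show smaller percent responses than wild type. This reversal rests on one allele. CRY1 might promote the response there, or a taller baseline or growth ceiling might lower the mutant's percentage. Whether pre-growth works through age or temperature history is unknown. Don't carry intensities or mutant predictions between schedules.

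Pilot wild type at both temperatures under your own lamps, schedule and day length, at your usual intensity and a dim one. Include *cry1* if your interpretation depends on it. Report absolute lengths alongside percent increases. Don't count on the same values with other accessions or lamp spectra. The benefits of dimming and pre-growth aren't established for day/night cycles, so confirm them there.

To study phytochrome signaling without cryptochrome interference, four days in red light at 10 is workable. Expect about 140% in continuous light or long days, and about 80% in short days. Don't carry that ranking over to bright white light, where short days outperform long days.

If your pilot responds strongly, keep the setup. If seedlings warmed from germination respond weakly in continuous light or long days, dim to 10, a working value rather than an optimum. If you need bright light, retest in 8-hour days, or in continuous light at 100 with four days at 21 °C before moving half the plates to 27 °C for four more.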